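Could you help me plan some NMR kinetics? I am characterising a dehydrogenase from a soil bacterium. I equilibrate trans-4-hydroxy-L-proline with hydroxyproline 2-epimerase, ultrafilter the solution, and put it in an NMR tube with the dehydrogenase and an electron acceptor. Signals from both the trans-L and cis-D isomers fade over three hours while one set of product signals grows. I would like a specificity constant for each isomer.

The usual first move is to fit both decays, but one may simply measure epimerase that slipped through the filter and is refilling the real substrate. Your single product cannot settle this, because oxidation at the epimerised carbon erases the difference between the isomers. You therefore need reactions demonstrably free of epimerase.

Begin with a tube of filtrate plus fresh trans-L isomer, without dehydrogenase, and acquire spectra for three hours. The addition disturbs the equilibrium, so any return towards the original ratio exposes activity. Carryover has been inferred in a sugar-nucleotide system, and your filter may behave differently. Should activity appear, change the removal method and repeat the check.

Then run each pure isomer separately, confirming that your dehydrogenase preparation does not epimerise it. Verify the product's identity, and balance its formation against substrate loss and acceptor reduction, alongside an enzyme-free tube. You can also add epimerase back to the mixture: a signal that fades faster is probably being drained indirectly.

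Fit constants only once interconversion is excluded.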